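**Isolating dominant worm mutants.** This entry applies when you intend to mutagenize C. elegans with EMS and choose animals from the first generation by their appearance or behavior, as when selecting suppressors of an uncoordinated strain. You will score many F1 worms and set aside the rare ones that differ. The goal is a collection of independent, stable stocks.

1. **Use L1 to L3 larvae as parents.** This choice matters most. Dominant unc-17 suppressor candidates from such parents nearly always transmit, but most fertile ones from treated young adults give no line. The effect is not established for other phenotypes, but staging is cheap, so we do it for every F1 screen. Most candidates from L4 parents also transmit, and evidence for a small loss there is thin.

2. **Bleach adults, hatch the eggs overnight in M9, and feed to the required stage.** Hatchlings arrest without food and then develop together, which keeps adults out of the tube.

3. **Expose the larvae to 0.05 M EMS for 4 hours in the hood, and wash them.** Start with extra animals if using L1s, whose broods shrink by about a third in the unc-17 selection.

4. **Spread the parents over many plates.** Mutant siblings are common, so each plate supplies only one independent line.

5. **Single every candidate and inspect its F2.** Only offspring demonstrate inheritance. Retain candidates giving about three-quarters or entirely mutant progeny, and discard those giving none.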